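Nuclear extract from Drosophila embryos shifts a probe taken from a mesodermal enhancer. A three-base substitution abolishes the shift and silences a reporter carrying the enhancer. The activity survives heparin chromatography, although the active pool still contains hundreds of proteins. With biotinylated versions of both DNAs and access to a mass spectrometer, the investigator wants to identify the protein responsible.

The natural first attempt is to compare parallel pull-downs on wild-type and mutant beads. However, nonspecific binders can swamp both lists, and some factor sticks to mutant DNA, so subtracting the control may delete the answer.

Instead, bind twice, in opposite orders. Bring the pool to gel-shift salt, add titrated poly(dI-dC), and divide it equally. Incubate one half with mutant beads and the other with equally loaded wild-type beads for about an hour in the cold. **Then incubate the mutant-bead supernatant with fresh wild-type beads, and the wild-type-bead supernatant with fresh mutant beads.** The first round strips sticky proteins from both halves and removes the factor from the control. Confirm by gel shift that activity survives the first mutant beads and is largely removed by the wild-type ones.

Wash the second beads identically, elute with salt steps, and submit the active fraction with its matching control. Background will persist, so rank candidates by spectral counts and distinct peptides. Experience with this design is limited. Verify the leaders by translating them in vitro and testing binding, singly and together.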